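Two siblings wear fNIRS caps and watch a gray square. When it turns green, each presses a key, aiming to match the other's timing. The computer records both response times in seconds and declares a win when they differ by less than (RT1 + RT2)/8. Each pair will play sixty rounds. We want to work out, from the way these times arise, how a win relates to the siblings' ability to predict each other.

Suppose both react independently, averaging 0.3 s with standard deviation 0.04 s. Their difference has standard deviation 0.04√2 ≈ 0.057 s, so the 0.075 s margin admits about 80% of rounds without coordination.

Fast margins must therefore shrink smoothly. Set A = (exp(RT) − 1)/2.5 below 1.6 s, and A = RT otherwise. Require the raw gap |RT1 − RT2| < (A1 + A2)/8. Racers now win just under half. Tell players that speed makes the task harder, withholding the formula and breakpoint. Labs' results differ, so pilot racing against coordinating.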